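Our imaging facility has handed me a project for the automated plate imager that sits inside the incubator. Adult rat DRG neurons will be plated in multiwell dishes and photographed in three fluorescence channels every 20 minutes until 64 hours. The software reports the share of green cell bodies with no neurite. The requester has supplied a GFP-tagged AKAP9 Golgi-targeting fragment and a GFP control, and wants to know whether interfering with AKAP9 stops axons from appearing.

A dying neuron and a healthy neuron that cannot initiate both register as a cell body without a neurite. I therefore need a perturbation that the cells tolerate for the entire run. The supplied fragment is suitable for about 24–36 hours, after which declining viability would inflate the software's score. Gentler imaging will not remove harm caused by the construct itself.

I will ask for a BFP-marked Cas9 knockout of AKAP9 and nucleofect it with membrane GFP before the cells go into wells. In these neurons it should deplete the protein by 48 hours and suppress initiation to the end of the run. Other wells will receive a non-targeting guide, and I will validate depletion on a duplicate plate by staining AKAP9 and GM130 at 48 hours.

I must also change the analysis. I will track blue-and-green cells from hour 24, set aside those with existing axons, and tally deaths separately. Among the remaining viable cells, I will calculate each rat's fraction forming a sustained axon, with well identities hidden. I will trust a difference only if survival is comparable.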